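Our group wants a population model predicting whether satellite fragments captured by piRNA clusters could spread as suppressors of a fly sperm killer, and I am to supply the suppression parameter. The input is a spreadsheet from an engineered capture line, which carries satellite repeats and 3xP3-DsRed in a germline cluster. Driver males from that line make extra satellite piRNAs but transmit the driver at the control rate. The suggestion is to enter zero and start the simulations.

Entering zero would guarantee that captures gain no advantage from suppression, so everything depends on that null. Natural captures have no DsRed cassette. Ours does, and its strong promoter may render cluster RNAs inactive even while their read counts climb. This concern comes from only one construct at one locus, so I need a measurement before choosing any value.

I will request a derivative with the cassette removed by Cre or editing, verified by PCR and free of Cre. We will assay it beside the marked and parental lines in the same background, sequencing testis RNAs and crossing at least ten males each. From driver counts D and non-driver counts N, I will calculate D/(D + wN), taking w as the corresponding progeny ratio from heterozygous females. My parameter will be the drop from parental to marker-free transmission, specific to that haplotype and RNA dose.

Increasing output from the native satellite provides a cross-check. Kipferl loss serves only if replicated sequencing establishes higher satellite piRNAs in testes of that driver genotype, and its effects on other repeats mean it cannot set the parameter. Until then, I will simulate a range of values.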